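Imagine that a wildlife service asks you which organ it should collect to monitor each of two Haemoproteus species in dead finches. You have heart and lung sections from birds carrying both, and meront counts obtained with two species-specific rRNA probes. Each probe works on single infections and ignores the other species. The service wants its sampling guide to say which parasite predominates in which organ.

That guide depends on your denominator. If you simply add the two counts, every meront the probes missed disappears from the calculation. Such misses can occur despite good controls, and an apparent organ preference may then reflect detection alone.

So go back to every block and hybridize an adjacent section with a genus-wide probe. Why every block? Because agreement in one specimen does not guarantee it in the next. Count matching regions, calling the genus density G and the species densities A and B. Repeat some genus sections to see how much counts naturally fluctuate.

If the totals agree, ordinary shares will serve. If A + B comes up short, label the fraction 1 − (A + B)/G unassigned. Your first species could then hold anywhere from A/G to 1 − B/G, assuming only two species and a genus probe that sees both equally. Write "predominates" in the guide only when that lower value is clearly over half. And if you cannot obtain genus sections, tell the service only where each species was detected.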